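Measure rhamnolipid in the solvent, not just its loss from the water

When minimal-medium supernatant from recombinant Pseudomonas putida is extracted with a fifth of its volume of ethyl acetate at pH 1, 3 or 6, nearly all the rhamnolipid leaves the water, but much less reaches the clear solvent. A layer called an interphase forms between the liquids. Expect roughly a third to three quarters of the product to go missing. Judging by the depleted water therefore overstates recovery, while judging by the extract understates production.

The likely explanation is that proteins and peptides in the interphase trap the product, but this is not established. Alternatively, there may be too little free solvent, because much of it dissolves in the water and some may be held in an emulsion.

Save some cell-free supernatant and adjust the rest to pH 3. This gives less interphase than pH 1, 6 or 8, but still expect to lose a third or more. Add one volume of ethyl acetate to five volumes of supernatant, shake for 30 minutes at 250 rpm and room temperature, and centrifuge. Collect the clear solvent and keep the interphase.

Measure rhamnolipid by HPLC in the starting supernatant and both final phases, and multiply each concentration by its measured volume. Recovery is the mass in the solvent divided by the starting mass. Do this even when the boundary looks nearly clean. Less interphase generally goes with better recovery, but minimal medium gives less interphase than LB with no better recovery.

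To keep your usual pH or work in another system, extract triplicate aliquots at that pH and at pH 3. Compare the rhamnolipid mass in the water, clear solvent and an acetonitrile extract of the interphase with the starting mass. This can locate the loss but cannot explain it. If your usual pH recovers nearly everything, keep it. Otherwise, use whichever recovers more. If the interphase holds product, try re-extracting it or using more solvent, though neither remedy is established. If totals fall short, check volumes and calibration.

This behavior is known for one system making mainly mono-rhamnolipid. Whether it extends to other producers, solvents or solvent ratios is not established. At pH 8, about a quarter stays in the water and no clear solvent layer separates.

If you only need to strip rhamnolipid from the water, measuring the water is enough, provided you remove the interphase too. If you only need the titer, skip extraction and run HPLC on acetonitrile-treated supernatant. If you need the product, start at pH 3 and keep the interphase until the mass is accounted for.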